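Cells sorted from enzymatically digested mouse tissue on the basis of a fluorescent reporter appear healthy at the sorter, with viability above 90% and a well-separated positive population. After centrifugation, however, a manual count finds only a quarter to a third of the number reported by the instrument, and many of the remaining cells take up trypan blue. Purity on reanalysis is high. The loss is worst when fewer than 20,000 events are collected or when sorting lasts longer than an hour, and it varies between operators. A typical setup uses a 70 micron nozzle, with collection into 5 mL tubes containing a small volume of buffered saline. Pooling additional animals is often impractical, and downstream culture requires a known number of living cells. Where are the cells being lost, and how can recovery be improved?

Most are probably lost at collection and centrifugation. Droplets dry on the tube wall, cells deteriorate in protein-free saline, and tiny pellets are easily aspirated, which fits the dependence on number, time and operator. Pressure damage is the next suspect.

- Collect into 1.5 mL low-binding tubes precoated with serum or BSA, containing 300 to 500 µL of chilled, HEPES-buffered medium with 10 to 20% serum. Check that the stream hits the liquid.
- Spin in the same tube at 300 to 400 g for 5 to 10 minutes in a swinging bucket, leaving about 50 µL behind.
- Use a 100 micron nozzle at about 20 psi, verify the drop delay, and change collection tubes every 20 to 30 minutes.
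- If death persists, shorten the digestion, since injured cells can still exclude dye at the sorter.

To locate the loss, sort 10,000 spare cells and measure recovery before and after spinning, using counting beads and a viability dye, as manual counts are unreliable at these numbers. Missing cells before the spin implicate aim or drop delay, dead cells implicate pressure, buffer or digestion, and a fall afterwards implicates handling.

If recovery remains poor, sort directly into culture wells and count a spare well with a live stain to establish the true seeding number.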